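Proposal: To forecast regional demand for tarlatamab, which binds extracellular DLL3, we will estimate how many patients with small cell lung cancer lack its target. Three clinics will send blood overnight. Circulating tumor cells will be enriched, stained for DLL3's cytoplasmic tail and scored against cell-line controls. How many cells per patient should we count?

Review: The estimate rests on one recognition site being present in everybody's version of the target. Versions without it register as nothing, however long you count. Plankton surveys meet this when they score a diatom's symbiont by orange fluorescence and overlook populations that glow red.

Your equivalent of the orange signal is the tail. Altered splicing can apparently make abundant cells tail-negative in a patient who still responds to tarlatamab, while control lines stain normally. The frequency is unknown, but such patients would inflate your target-negative group.

Before fixing a cell number, reserve material for two checks on tail-negative samples: extracellular staining, ideally without permeabilization, and sequencing of the tail-encoding RNA. Until both are done, tabulate those patients under "cytoplasmic epitope not detected".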